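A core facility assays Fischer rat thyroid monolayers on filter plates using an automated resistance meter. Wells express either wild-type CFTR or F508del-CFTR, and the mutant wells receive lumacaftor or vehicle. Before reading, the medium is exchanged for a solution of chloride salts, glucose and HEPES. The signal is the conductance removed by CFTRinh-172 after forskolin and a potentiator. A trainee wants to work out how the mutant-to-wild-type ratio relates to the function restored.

CFTR conductance is roughly G = N × p × g, the product of channel number, open probability and single-channel conductance. Correction raises N. Omitting phosphate, as here, multiplies corrected activity by a factor f, probably through p, but leaves wild-type unchanged. Hence:

Measured ratio = f × G(corrected)/G(wild-type).

Nothing cancels f, which for lumacaftor-rescued current is roughly a third. Because f varies, remeasure with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ on both sides, reducing KCl to match and retaining the apical sodium that the effect requires. Evidence is limited, so verify this on your meter using matched wells with and without phosphate.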